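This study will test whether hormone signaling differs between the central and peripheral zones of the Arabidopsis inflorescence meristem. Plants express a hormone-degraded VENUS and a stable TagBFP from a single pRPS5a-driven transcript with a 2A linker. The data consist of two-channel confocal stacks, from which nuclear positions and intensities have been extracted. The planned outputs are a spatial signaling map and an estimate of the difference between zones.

The primary comparison will be against a nondegradable line. This promoter and fluorophore pair produces a central drop in VENUS/TagBFP even without a degron, so testing the sensor against a flat expectation could overestimate stem-cell signaling.

The control will share the sensor's promoter, fluorophores, linker, localization and imaging conditions. We will confirm its meristem expression in the generation imaged.

For each plant, we will calculate nuclear R = VENUS/TagBFP within one cell layer and take the center/periphery ratio. The endpoint, Q, will be the sensor mean divided by the control mean. We will bootstrap plants from both lines and infer higher central signaling only if the confidence interval lies below one. Should the control fail, any dip will be reported without interpretation.

For mapping, control meristems will be normalized to their peripheral medians, aligned and averaged to give B(x). We will display B(x) beside C − R/B(x), with C one constant exceeding all ratios. This unvalidated correction assumes equal multiplicative bias in both lines.

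Finally, we will verify that applied hormone lowers only the sensor's ratio.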